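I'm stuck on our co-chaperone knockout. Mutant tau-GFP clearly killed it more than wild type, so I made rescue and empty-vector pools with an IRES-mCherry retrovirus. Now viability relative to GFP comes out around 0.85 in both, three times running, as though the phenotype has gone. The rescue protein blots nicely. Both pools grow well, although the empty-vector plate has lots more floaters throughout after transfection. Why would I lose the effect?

My best bet is that transfection is now killing the empty-vector pool even with GFP alone, and dividing by GFP hides it. For example, 34% survival against 40% and 77% against 90% both give about 0.85. A knockout that tolerated GFP can become sensitive after transduction, possibly because the vector's mCherry adds to its folding load. Fewer floaters in the rescue pool suggests that the rescue may be working.

First compare the raw GFP-only values between pools in your three runs. These are the causes I'd consider, in order:

1. The control is toxic to the transduced knockout, lowering your denominator. Try half and a quarter of the DNA and reagent, use endotoxin-free preps, change the medium after four to six hours and omit selection drugs during the assay.
2. The dead cells are escaping measurement. Washes remove floaters and dying cells lose GFP, so the remainder looks healthy. Harvest the medium too, and count live GFP-positive cells per well using beads or imaging.
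3. The new mCherry is interfering with the readout. If you use propidium iodide or another red dye, switch to DAPI or a far-red stain, with single-colour controls.
4. Making the pools selected for adapted cells, or tau expression has fallen. Blot for tau-GFP, and remake the pools from early-passage knockouts if needed.

To separate these, run wild type, the original knockout and both pools together, each untreated, with reagent only, with GFP and with mutant tau-GFP. Take absolute counts at 24 and 48 hours, plus your usual endpoint. Divide both GFP and tau viability by each line's reagent-only value (without the GFP gate), checking that the reagent itself is tolerated.

GFP toxicity in the empty-vector pool that disappears on rescue suggests protection against general expression stress, while a tau effect that returns with the new counting or dye points to the readout. If the controls are healthy and only the original knockout responds to tau, suspect the pools. If it no longer responds either, check the DNA prep and mycoplasma status.

If gentler transfection still kills the controls, use doxycycline-inducible tau to separate delivery from expression. Should both pools then prove equally more sensitive than wild type, test an independent knockout clone, since the original effect may be clonal.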